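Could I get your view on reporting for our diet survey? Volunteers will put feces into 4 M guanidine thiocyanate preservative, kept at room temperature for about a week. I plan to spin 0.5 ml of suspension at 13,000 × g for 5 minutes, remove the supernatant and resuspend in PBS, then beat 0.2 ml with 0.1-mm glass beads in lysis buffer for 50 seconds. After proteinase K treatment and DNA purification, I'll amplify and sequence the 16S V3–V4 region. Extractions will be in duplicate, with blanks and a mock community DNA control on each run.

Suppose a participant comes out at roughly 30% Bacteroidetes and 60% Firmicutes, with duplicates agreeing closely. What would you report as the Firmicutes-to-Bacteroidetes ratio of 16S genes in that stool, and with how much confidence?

The obvious reading is 60 divided by 30, a ratio of about 2, and close duplicates make that look secure. For it to describe the stool, though, DNA from both groups has to reach the purification step in similar proportion.

What gives me pause is the spin. Guanidine thiocyanate at 4 M is a strong chaotrope that disrupts membranes as well as inactivating nucleases, and it has a week to act. Bacteroidetes are Gram-negative, with thin walls, and should lyse fairly readily. Most Firmicutes have thick peptidoglycan and are more likely to stay intact until bead beating. Five minutes at 13,000 × g pellets cells and debris but leaves dissolved DNA in the supernatant, which you then throw away.

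Would that loss be big enough to matter? It falls mainly on one side of your ratio and pushes it upwards. As a rough illustration, losing half the Bacteroidetes DNA while retaining the Firmicutes would turn a true ratio of 1 into your 2. Losses on that scale are plausible, and they could vary with storage time and between stools, so there is no fixed correction.

The controls would not reveal this. Both duplicates suffer the same loss, blanks detect contamination, and mock community DNA bypasses the lysis of cells in preservative.

I would bead beat an aliquot of the whole, well-mixed suspension, without the spin and PBS step, using a purification compatible with guanidine. For a few samples, compare whole suspension, pellet and supernatant, with 16S qPCR alongside sequencing, to measure what was being lost.

So I would not report 2 as the stool's ratio. It is a reproducible value for the pelleted material and probably an overestimate, by an amount these data cannot tell you. The figure to report should come from the whole suspension.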